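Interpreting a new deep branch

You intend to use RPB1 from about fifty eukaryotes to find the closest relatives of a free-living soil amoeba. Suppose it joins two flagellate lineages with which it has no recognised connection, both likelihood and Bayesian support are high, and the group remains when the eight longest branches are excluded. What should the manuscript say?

Announcing a new lineage could pass off similar evolutionary rates as common descent. Some of the slowest RPB1 sequences can form groups that pass all these tests.

Why this happens is unsettled. One untested idea is that faster lineages attract one another, leaving slow ones united by ancestral residues. Yet equally slow sequences can fall outside the group, and parsimony, normally the method most vulnerable to rate artifacts, can support it weakly. The members might instead share derived residues through kinship, lateral transfer or convergence.

The remedy is the same under every explanation. Look for the grouping in other genes where these organisms are not unusually slow, and for shared derived indels or intron positions. Markers confined to RPB1 cannot exclude transfer, and an absence of markers is only weak evidence against the group. Slowness does not disprove it either.

If evidence beyond RPB1 corroborates the relationship, accept it. Otherwise, show the tree and state that this gene does not resolve the amoeba's position.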